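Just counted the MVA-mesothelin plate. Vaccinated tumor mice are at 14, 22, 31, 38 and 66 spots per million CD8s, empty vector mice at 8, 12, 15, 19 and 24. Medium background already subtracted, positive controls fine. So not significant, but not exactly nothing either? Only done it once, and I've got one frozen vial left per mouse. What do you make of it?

It looks like a possible weak response, but it isn't established. The means are about 34 versus 16, three of five vaccinated mice exceed every control, and a two-sided Mann-Whitney gives p of about 0.1. If you plated 200,000 cells per well, though, that difference is only about four spots.

I wouldn't spend the last vials on an identical assay, since thawing costs sensitivity and adds no new mice. I'd proceed in this order:

1. Check the well images and raw counts. Agreement between replicates, well above medium, is encouraging, whereas one dirty well behind the 66 weakens the case considerably.
2. Thaw both groups together and expand with mesothelin peptides for 7 to 10 days in about 20 U/mL IL-2, adding irradiated naive splenocytes if you froze purified CD8s. Rest without peptide, then retest against mesothelin and irrelevant peptides. Clear separation supports real priming, although it won't give the original frequency.
3. Repeat with eight to ten mice per group, using fresh cells at 400,000 per well in triplicate. Set the responder threshold beforehand, and include the MVA B8R peptide, if these are C57BL/6 mice, to confirm vaccine take.

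If the response is real but stays this small, try a DNA or adenoviral prime before the MVA, which generally boosts better than it primes, especially against a self antigen.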